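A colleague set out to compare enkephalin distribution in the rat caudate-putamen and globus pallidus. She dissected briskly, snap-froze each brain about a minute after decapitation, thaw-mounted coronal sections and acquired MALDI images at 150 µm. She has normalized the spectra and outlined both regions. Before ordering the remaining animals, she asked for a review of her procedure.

The dissection was good, but the brains needed heating before they were frozen. Peptidases work until the tissue freezes and probably restart on the slide. Enkephalins can almost disappear from the caudate-putamen while staying visible in the globus pallidus, so her regional contrast may partly reflect decay. Normalization cannot undo that.

For the remaining animals, she should preheat a conductive stabilizer to 95 °C and load each brain whole and unfrozen. She should evacuate the holder and start the structure-preserving program for fresh tissue at a fixed delay, no more than a minute after decapitation. Once the full cycle has heated the core, the brain can be frozen and kept at −80 °C.

Many intact peptides should become severalfold brighter. Some drying, flattening and small holes are the price, and they are acceptable at her pixel size.

Because the benefit varies by peptide and region, she should first compare a few brains prepared each way, looking for stronger parents alongside weaker fragments. Her existing images still locate abundant peptides, provided she reports fragment-to-parent ratios and never reads dark areas as empty.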